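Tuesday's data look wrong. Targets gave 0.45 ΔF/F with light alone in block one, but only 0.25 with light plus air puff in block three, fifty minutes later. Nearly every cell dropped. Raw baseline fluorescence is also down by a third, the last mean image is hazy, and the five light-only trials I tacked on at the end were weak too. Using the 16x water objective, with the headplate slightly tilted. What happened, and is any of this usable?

Most likely you gradually lost immersion water off the tilted headplate. That dims and blurs the image and weakens photostimulation. The weak final light-only trials mean you can't attribute the drop to the puff.

Rewet and revisit the field:

- If brightness and sharpness return, water loss fits. Level the window and use a deeper well or ultrasound gel.
- If Tuesday's last image matches another depth in a fresh stack, you had axial drift. Refocus between blocks.
- If only the scanned area stays dim, suspect bleaching or damage and reduce power.

Block one is usable, as are later trials before baseline fluorescence starts falling. Discard the comparison between blocks, since rescaling can't correct for lost stimulation. Next time, interleave trial types and check the water every 15 minutes.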